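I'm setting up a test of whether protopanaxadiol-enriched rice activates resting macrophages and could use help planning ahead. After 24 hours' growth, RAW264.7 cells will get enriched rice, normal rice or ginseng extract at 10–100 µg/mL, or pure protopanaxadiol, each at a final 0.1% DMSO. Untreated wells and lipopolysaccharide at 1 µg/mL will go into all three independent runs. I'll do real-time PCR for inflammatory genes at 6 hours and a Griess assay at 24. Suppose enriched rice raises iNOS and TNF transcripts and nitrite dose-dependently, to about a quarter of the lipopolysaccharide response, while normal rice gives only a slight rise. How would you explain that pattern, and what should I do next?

That pattern would mean the enriched extract moderately activates resting macrophages, through something it contains more of than normal rice does. Protopanaxadiol is the candidate, and your pure compound arm is the first place to look.

Higher iNOS and TNF transcripts at 6 hours, followed by nitrite at 24, is the expected sequence for inflammatory activation, commonly through NF-κB and MAP kinases. Dose dependence and agreement between the two assays support that reading. The slight response to normal rice fits a little background activity from the grain extract.

Since your baseline wells are untreated, you might wonder about the DMSO. At 0.1% it is generally well tolerated by RAW264.7 cells, and at higher concentrations it tends to dampen inflammatory responses. More decisively, it is identical at every dose of both extracts, so it cannot account for either the dose response or the gap between them.

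Next, measure the extract's protopanaxadiol content and compare it with the pure compound at matching concentrations, both alone and spiked into normal rice extract. If spiking reproduces the response, protopanaxadiol explains the difference. If it does not, fractionate the enriched extract to find the active component, with the usual endotoxin assay on the preparations. Then confirm secreted TNF by ELISA and examine p65 nuclear translocation and MAP kinase phosphorylation at roughly 15 to 60 minutes to identify the pathway.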